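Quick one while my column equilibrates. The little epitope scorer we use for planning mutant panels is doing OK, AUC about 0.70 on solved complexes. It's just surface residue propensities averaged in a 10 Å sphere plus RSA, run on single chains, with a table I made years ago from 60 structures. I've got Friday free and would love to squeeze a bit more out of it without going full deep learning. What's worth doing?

I'd spend Friday rebuilding the table, widening the sphere and adding a protrusion term. Sixty structures leave the rarer amino acids noisy, and RSA misses whether a whole loop sticks out.

In the morning, pull protein antigen complexes at 3 Å or better from SAbDab and cluster the antigens at about 70% identity. Weight clusters equally so that spike and lysozyme don't dominate. Label contacts at 4 Å, merge epitopes on the same antigen, and calculate log-odds against all other residues, including buried ones, with a pseudocount. That keeps a surface-versus-core signal that helps whole-chain AUC and that RSA doesn't fully replace. It may not help rank exposed residues, so build a surface-only table too.

After lunch, try a distance-weighted sum of propensities over all residues within about 20 Å. Count C-alpha neighbours within about 15 to 20 Å in the half-sphere facing the side chain, and combine that with RSA and your summed propensity in a logistic regression. Use five folds grouped by antigen family, rebuilding the tables within each. Compare both versions against the old scorer on surface-only AUC and top-twenty hits, which matter more for mutant panels. Expect a few hundredths of AUC at best.

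If your targets are mostly oligomers or glycoproteins, start instead by scoring the biological assembly and down-weighting sites near glycans or the membrane. Single chains make buried subunit interfaces look temptingly exposed.

Should the gains be negligible, try averaging your ranks with those from the DiscoTope-3.0 server, which needs no training on your part.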